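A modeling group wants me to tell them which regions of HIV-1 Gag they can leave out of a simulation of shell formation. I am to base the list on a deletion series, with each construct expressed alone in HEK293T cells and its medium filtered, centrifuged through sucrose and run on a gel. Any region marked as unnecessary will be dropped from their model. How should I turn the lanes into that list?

Each band arises because some Gag left the cells, got through a filter and sank through sucrose. Proper particles do that, but none of those steps checks for a spherical shell, and the shell is what the modelers care about.

The difference is real in this system. Without the capsid N-terminal domain, Gag still produces a band that Coomassie can detect, while the producer cells show broad, dense membrane patches and no recognizable particles. Going by lanes, I would tell the group to discard a domain whose loss severely disrupts assembly. Perhaps the protein escapes on membrane scraps, though that idea is untested.

So every deletion I want to mark as unnecessary needs electron microscopy behind it.

1. I need the blot and the cells from one transfection, with full-length Gag and empty vector included. If no cells were kept, we transfect again.
2. The cells are fixed at 48 hours in 2.5% glutaraldehyde, cut into 60–80 nm sections and viewed at 50,000×.
3. Full-length Gag has to show spheres near 100 nm in diameter. Otherwise the run is repeated.
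4. A band with spherical buds and free particles earns the entry "forms particles."
5. A band with nothing but patches earns "pelletable Gag released, assembly abnormal."
6. If I want to strengthen that to "no particles released," I first image that pellet and the full-length pellet, both resuspended without detergent, in case the sections missed irregular particles.

I should also state that the list applies to Gag expressed alone in this cell line. Experience with proviral clones, partly resting on bands alone, is that the same domain deletion assembles and buds, and either the context or the assay could be responsible.

I will clear a region for omission only when its deletion passes step 4, and tell the modelers to keep the rest.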